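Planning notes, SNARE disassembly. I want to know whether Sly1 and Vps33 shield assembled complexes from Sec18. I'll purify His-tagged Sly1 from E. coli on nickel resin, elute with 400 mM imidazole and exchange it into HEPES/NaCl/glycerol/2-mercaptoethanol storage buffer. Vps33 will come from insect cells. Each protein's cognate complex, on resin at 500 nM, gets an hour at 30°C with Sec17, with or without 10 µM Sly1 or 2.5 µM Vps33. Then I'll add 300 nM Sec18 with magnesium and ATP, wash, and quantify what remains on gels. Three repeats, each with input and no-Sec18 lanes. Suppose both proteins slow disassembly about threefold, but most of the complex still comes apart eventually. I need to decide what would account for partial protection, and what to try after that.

The trail begins with the protein stocks. Sly1 leaves the nickel resin in 400 mM imidazole, and a carried-over small molecule could in principle inhibit Sec18. However, a roughly hundredfold buffer exchange leaves about 4 mM, which is diluted again in the assay. Glycerol, salt and reductant are likewise diluted and are ordinarily tolerated. Vps33 comes from a different host, so two preparations would each need to deliver enough inhibitor for a similar threefold effect. That is unlikely, and matching storage buffer in the comparison reactions covers the shared components.

Next, each protein meets its complex. Sly1 is in twentyfold excess and Vps33 in fivefold excess, so most stays in solution, but excess does not guarantee occupancy. That depends on affinity and on Sec17. A bound protein can also dissociate, exposing the complex to Sec18. As a rough illustration, complete shielding for two-thirds of the time would give threefold slowing while allowing nearly everything to come apart eventually.

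After disassembly, the anchored SNARE stays behind and its partners enter solution, to be removed by washing. Reassembly from submicromolar subunits should be slow. Aggregated material could remain on the resin, but would leave a resistant plateau, and the loss of most of the complex limits that contribution. Input and no-Sec18 lanes account for loading and spontaneous loss.

The likeliest reading is real kinetic protection: Sly1 and Vps33 lower the disassembly rate, either through incomplete, reversible occupancy or because bound complexes remain slower substrates. The next experiment is to titrate each protein, measuring binding and initial disassembly rate together, then vary Sec17. Rates approaching zero with increasing occupancy would indicate that escape occurs through unbound complexes, whereas a nonzero rate at saturation would indicate that Sec18 can process bound ones. Swapping the proteins onto noncognate complexes would then test whether protection requires specific recognition.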